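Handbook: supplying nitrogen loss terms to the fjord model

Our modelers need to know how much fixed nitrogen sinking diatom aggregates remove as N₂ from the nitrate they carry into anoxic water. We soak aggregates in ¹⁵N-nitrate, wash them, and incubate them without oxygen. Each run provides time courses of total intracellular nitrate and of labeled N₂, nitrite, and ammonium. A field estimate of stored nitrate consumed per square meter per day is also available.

The loss term is proportional to the N₂ yield, and that yield depends on how well the store was labeled. Aggregates arrive holding ordinary nitrate, which soaking does not replace. Using the enrichment on the tracer bottle can make the fjord's loss term two or three times too small. Even prior starvation may leave half the store unlabeled.

1. **Reserve three or more washed samples per batch as incubation begins.** These represent the pool that will feed the products.

2. **Freeze and thaw them repeatedly.** This releases the store. Subtract nitrate in the adhering water, which is a separate pool.

3. **Assay total and labeled nitrate in each extract.** For the label, use cadmium reduction, sulfamic acid conversion to N₂, and isotope ratio mass spectrometry. Remove nitrite beforehand so that it is not counted as nitrate.

4. **Set f equal to ¹⁵N-nitrate divided by total nitrate.** Do this for every batch, because loading varies and f scales the final answer.

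5. **Compute the gas yield.** Use (increase in excess ²⁹N₂ + 2 × increase in excess ³⁰N₂) / (f × total stored nitrate consumed). Including f restores the unlabeled nitrogen. Apply the same denominator to excess ¹⁵N gained in ammonium and nitrite.

6. **Test the budget before scaling up.** Products should accumulate as the store shrinks, and their corrected sum should not significantly exceed 100%. Rule out external nitrate uptake or track f over time, since the formula treats it as fixed.

7. **Multiply the corrected N₂ yield by field consumption.** Never assign a leftover gap to gas, because leakage or assimilation could also explain it. Pass on the uncertainty, including that in f.

8. **For older runs lacking f, assay archived starting material.** If none exists, give the modelers a minimum based on tracer enrichment and scenarios spanning plausible f, so that they do not mistake it for a best estimate.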